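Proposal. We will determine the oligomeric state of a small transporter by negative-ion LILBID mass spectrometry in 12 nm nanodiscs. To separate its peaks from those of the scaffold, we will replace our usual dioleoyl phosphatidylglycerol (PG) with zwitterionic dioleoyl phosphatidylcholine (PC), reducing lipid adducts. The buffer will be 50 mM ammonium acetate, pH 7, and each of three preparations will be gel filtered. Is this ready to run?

Review. The substitution alters one end of a molecule and assumes that this end does the holding. If attachment depends mostly on the unaltered portion, removing potential bonds achieves little. That may be the position here, since the scaffold wraps around the tails, although nobody has established the mechanism. Your tails and scaffold stay the same, so expect scaffold peaks about as broad as before. You would spend three preparations and still face the overlap.

Please revise the lipid choice. PG's charge and hydrogen bonding give it no extra retention, and dioleoyl PC, PG and phosphatidylserine each leave around twenty lipids on the scaffold. PC remains high with saturated chains too. Keep PG and change to dimyristoyl chains, which nearly halves the count. If the transporter fits an 8 nm disc, that should remove about four or five more.

These expectations come from empty discs, and the transporter may have lipid sites of its own. Compare one loaded preparation with your present one at fixed laser energy, and confirm activity in dimyristoyl PG before assigning an oligomeric state.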